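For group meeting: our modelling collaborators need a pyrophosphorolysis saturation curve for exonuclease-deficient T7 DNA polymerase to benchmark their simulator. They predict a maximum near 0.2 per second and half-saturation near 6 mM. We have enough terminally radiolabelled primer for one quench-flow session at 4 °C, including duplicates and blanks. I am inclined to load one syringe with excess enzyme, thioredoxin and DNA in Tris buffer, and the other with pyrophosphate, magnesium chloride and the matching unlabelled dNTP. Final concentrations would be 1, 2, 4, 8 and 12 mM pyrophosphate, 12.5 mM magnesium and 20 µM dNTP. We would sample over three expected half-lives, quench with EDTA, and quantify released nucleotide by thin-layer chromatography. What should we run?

If the prediction holds, our half-lives run from about 24 seconds at 1 mM pyrophosphate to 5 seconds at 12 mM, so mixing time is no obstacle. The label leaves the primer as dNTP, and we might worry about it going straight back in. However, 20 µM unlabelled dNTP should dilute it heavily and refill the vacated position, which also discourages further shortening. Any residual exonuclease would release dNMP, which separates on the plate and would appear in our blanks.

The pyrophosphate has a more troubling alternative destination. With equal-volume mixing, its syringe would hold up to 24 mM pyrophosphate and 25 mM magnesium for as long as it sits in the cold. Magnesium pyrophosphate is poorly soluble, so we think precipitation is likely. The highest points would then receive less substrate and metal than intended, giving a plateau that could pass for saturation. Duplicates might agree nicely, and EDTA could dissolve any solid carried through, hiding the cause.

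Keeping the two apart until mixing would shorten their contact to about 16 seconds at the top concentration and 75 seconds at the bottom. The mixture may stay supersaturated that long, though we cannot be sure. Magnesium should be tolerable alongside the DNA because the enzyme is exonuclease-deficient. Even in solution, pyrophosphate will bind much of the metal, and 12 mM reaches only two-thirds of the predicted maximum, so our fit will be an extrapolation specific to this magnesium concentration.

We should move the magnesium into the enzyme syringe, at 25 mM, leaving pyrophosphate and dNTP in the other. Before committing labelled primer, we should mix unlabelled solutions at 4 °C and follow light scattering at each concentration over its full sampling time. Then we run the session with the concentrations that stay clear, fitting only those.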